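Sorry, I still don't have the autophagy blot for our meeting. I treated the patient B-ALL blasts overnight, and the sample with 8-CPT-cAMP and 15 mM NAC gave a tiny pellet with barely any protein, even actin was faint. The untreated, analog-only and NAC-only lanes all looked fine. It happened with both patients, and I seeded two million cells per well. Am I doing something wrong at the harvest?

Your harvest is probably fine. 8-CPT-cAMP and NAC at this dose can together drive B-ALL cells into apoptosis, even though each is tolerated alone, which fits losing only that sample in both patients. Disintegrating cells pellet poorly and leak protein, including actin.

Set up the four conditions in small wells, then inspect and count with trypan blue at 2, 6 and 18 hours, before any washing.

- If you see debris and few live cells, it's toxicity. Replace NAC with 100 µM ascorbate an hour before the analog, since the killing appears unrelated to ROS scavenging. Check that ROS falls and the new pair is tolerated. Using 2 to 5 mM NAC and harvesting at 4 to 6 hours is less reliable, as apoptosis may already be starting.
- If the medium yellows on dosing, acidity may be contributing, so adjust the NAC stock to pH 7.4.
- If cells are alive but stuck down or clumped, lyse what remains in the well and pool it with the pellet.

Include NAC plus 50 µM forskolin if you can. That pair is generally tolerated, so switching agonists is an option if you need NAC. Piloting in REH or NALM-6 would spare patient cells.

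For the repeat blot, add wells with and without 100 nM bafilomycin A1 for the last two hours, so LC3-II tells you about flux.

Bring the blot you have to the meeting. A reproducible loss with the combination is worth discussing, though that lane can't tell you about autophagy.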